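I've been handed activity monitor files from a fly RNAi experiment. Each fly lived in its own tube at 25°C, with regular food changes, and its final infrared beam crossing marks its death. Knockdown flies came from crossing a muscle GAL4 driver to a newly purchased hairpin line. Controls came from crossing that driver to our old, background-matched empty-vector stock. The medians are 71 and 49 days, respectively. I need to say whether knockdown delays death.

These death times reflect both the genes each fly inherited and whatever its parents shed onto the larval food. Our old stock could have passed symptomless Nora virus to the control cross alone, long before the flies entered separate tubes. A fractional loss f in controls looks like a gain of f/(1−f), so losing about 30% would be enough. Support for effects that large is limited, but 49 days needs investigating.

I'll test all three parental stocks by RT-qPCR at three weeks or older, including a positive control and a host reference gene. Any positive means bleaching embryos from all three in 3% bleach for three minutes, followed by two one-minute distilled water washes. Fresh food will restore bacteria, whereas used food from untested flies could restore the virus.

After at least two generations, I'll retest and remake the crosses, handling them apart and checking aged flies from each run for reinfection. I want three independent runs, with a wild type to show normal survival in tubes, and a corrected ANOVA on run medians. If the controls catch up, I cannot credit the knockdown.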